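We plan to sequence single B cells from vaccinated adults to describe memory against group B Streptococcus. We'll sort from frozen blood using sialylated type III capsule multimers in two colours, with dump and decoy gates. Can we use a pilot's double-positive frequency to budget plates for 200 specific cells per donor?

Your budget rests on one label meaning one cell type, and labels often turn out to be shared with populations nobody checked. A genetic marker for touch-sensing Merkel cells in mouse skin can mark mostly other cells in the mouth.

Your probe also catches B cells that bind several serotypes, apparently through sialic acid receptors called Siglecs. They pass dump, decoy and dual-colour gates, so you risk ordering too few plates and describing bystanders as vaccine memory.

In both pilot and sort, pre-block with 10 µg/mL anti-Siglec-9 and include another serotype in a different colour pair. Accept only cells with exactly the two type III fluorochromes. No general correction factor exists, so budget from that blocked, strictly gated frequency.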